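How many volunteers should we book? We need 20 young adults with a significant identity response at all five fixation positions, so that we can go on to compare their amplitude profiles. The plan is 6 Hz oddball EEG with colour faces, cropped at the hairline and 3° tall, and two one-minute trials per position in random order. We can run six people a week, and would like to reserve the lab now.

Best answer: Your inclusion rule demands five successes from a stimulus that is both tiny and brief. Such stimuli can produce feeble discrimination signals, possibly because a single look doesn't deliver enough fine information. Any drop in the chance of passing one test then compounds when every test must be passed.

For 3° faces, the identity response reaches significance in about 60% of tests. The conservative estimate for k conditions is p^k, here about 8%, and in practice you can expect to keep around one person in seven. That means roughly 140 bookings and over five months of testing. You would discard many ordinary observers, and those remaining would probably be unusually strong responders. You wouldn't even have good grounds to think that the small faces had evened out fixation effects.

Change the face height before reserving anything. At about 6.7°, detection reaches a plateau of 85–90% per test, and roughly two thirds of people pass everywhere, so 30 to 35 volunteers may suffice. That share is only approximate, so budget from the cautious figure: 0.85^5 is about 0.44, which calls for about 45 people, plus any usual allowance for unusable recordings. Reserve eight or nine weeks, make the faces 6.7–8.5° tall, and confirm that most people are significant throughout before comparing their profiles.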